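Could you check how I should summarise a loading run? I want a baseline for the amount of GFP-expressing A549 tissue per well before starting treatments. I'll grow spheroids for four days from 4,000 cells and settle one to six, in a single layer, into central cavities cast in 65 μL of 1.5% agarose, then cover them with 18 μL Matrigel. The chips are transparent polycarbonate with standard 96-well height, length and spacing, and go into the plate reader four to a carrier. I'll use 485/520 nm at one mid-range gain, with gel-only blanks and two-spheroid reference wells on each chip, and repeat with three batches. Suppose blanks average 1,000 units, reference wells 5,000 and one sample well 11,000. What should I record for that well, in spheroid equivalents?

I'll start with what else the light meets besides GFP. Polycarbonate fluoresces a little, agarose scatters, and Matrigel and any medium contribute background. The gel-only blanks sit in the same plastic, so they capture that added signal, while any proportional loss of light affects references and samples alike and cancels in the ratio. Each spheroid contributes about 2,000 units, so this well's background would have to be double the usual 1,000 to shift my answer by even half a spheroid. That seems unlikely.

Then I wonder whether the chip and carrier put the tissue somewhere the reader sees poorly. Standard height and spacing keep the wells aligned with the optics, and the agarose cavities centre the spheroids at a similar depth. Agarose also discourages attachment and spreading, and the Matrigel holds them in place. Light could travel between transparent wells, but adding half a spheroid would take about 8% of a six-spheroid neighbour's signal, far more than I'd expect from small, centred sources 9 mm apart that are excited one at a time.

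Finally, I consider whether the tissue hides its own fluorescence. A spheroid a few hundred micrometres across loses some signal from its interior, but so do the references, which are grown the same way. In a single layer, the spheroids barely shade one another, so their signals should add approximately linearly over this range.

I would therefore subtract the blank from both readings and calculate 2 × (11,000 − 1,000) / (5,000 − 1,000), using that chip's own blanks and references. Record 5.0 spheroid equivalents as the well's baseline, meaning as much GFP-expressing tissue as about five reference spheroids.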